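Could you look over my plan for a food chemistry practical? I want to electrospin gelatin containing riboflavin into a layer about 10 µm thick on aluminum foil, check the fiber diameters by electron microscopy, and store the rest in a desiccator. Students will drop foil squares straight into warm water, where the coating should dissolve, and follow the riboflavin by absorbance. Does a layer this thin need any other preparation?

No, your preparation is enough. Thin gelatin can run into trouble when it is crosslinked in humid glutaraldehyde vapor, which can fuse the fibers, or when it must be mounted unsupported. Those are the occasions to try a thick, soluble underlayer of polyvinylpyrrolidone fibers. Your coating is meant to dissolve, so it never meets that vapor, and the foil carries it right into the water. Spin directly onto the foil, image a dry piece, cut equal squares and keep them desiccated until class. Run the practical as you planned.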